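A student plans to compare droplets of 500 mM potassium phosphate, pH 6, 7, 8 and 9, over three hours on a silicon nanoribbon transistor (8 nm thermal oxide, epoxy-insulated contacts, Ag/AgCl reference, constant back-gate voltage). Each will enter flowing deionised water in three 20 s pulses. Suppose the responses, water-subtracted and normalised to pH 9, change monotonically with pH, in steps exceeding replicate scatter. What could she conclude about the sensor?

I first wonder whether the droplets keep their pH after dilution. Even a thousandfold dilution leaves 0.5 mM phosphate, against roughly 10 to 20 µM dissolved carbon dioxide. That preserves the order, although the poorly buffered pH 9 sample could slip by around half a unit. Dilution also shifts phosphate's apparent pKa, and 20 s pulses may not reach a plateau, but identical pulses should still rank correctly.

Next I consider salt, since potassium rises from roughly 0.55 M at pH 6 to 1 M at pH 9, and subtracting water does not remove that difference. A near doubling is worth at most about 15 mV, whereas three pH units on silica should give roughly 90 to 120 mV. Extra salt also screens the negative surface, opposing the pH effect. Between pH 8 and 9, potassium changes by only a few percent, so a resolved step there is hard to attribute to salt.

Could drift over three hours imitate the trend? Oxide hydration and a reference in chloride-free water can both wander, but slowly compared with a 20 s pulse. Measuring against the neighbouring water baseline removes most of that, and repeating the first buffer at the end would check for changing gain.

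I think she could reasonably conclude that the sensor responds to pH and distinguishes these droplets, one nominal unit apart, from pH 6 to 9. The normalised responses would not establish linearity or a sensitivity in millivolts per pH unit, which require the pH at the ribbon and the device's transconductance.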